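When you phase a heterozygous genome assembly with Hi-C data, you probably expect FALCON-Phase to reassign sequence between haplotypes without losing any. However, its default placement and mincing steps can discard sequence, on the order of 40 Mb from a 1 Gb diploid assembly, and heterozygous k-mers can disappear with it. This is known from a single heterozygous cassava assembly, built from noisy PacBio reads, supplemented with short-read contigs and purged of duplicates. Whether it extends to other genomes, HiFi assemblies, unmodified FALCON-Unzip input or every FALCON-Phase version isn't established, so check your own assembly.

The reason is that the placement script, coords2hp.py, truncates primary contigs and haplotigs at the ends of their alignments, discarding the ends that do not align. Structural differences between haplotypes may explain why those ends fail to align, but so may repeats, fragmented contigs or wrong pairings. Having few known structural variants is therefore no reason to skip the check.

To limit the loss, edit coords2hp.py so that placement includes each haplotig's entire length. This can cut the loss from tens of megabases to a few and leave k-mer completeness nearly unchanged from the input. Homozygous sequence duplication can rise modestly after phasing with either the edited or the default script. The position and phase of the rescued ends aren't established, so validate them, for example with spanning reads, before calling them variants.

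To verify retention, start by running Merqury before and after phasing, using accurate reads from the same individual. Use unzip-style output, because pseudohaplotype output counts shared sequence twice. Retention is working if the combined length and k-mer completeness of primary contigs plus haplotigs hold steady, and the heterozygous peak of k-mers missing from the assembly does not grow.

To compare haplotypes, start with unzip-style output. Pseudohaplotype output fills gaps in the alternate haplotype with primary sequence, so unassembled or hemizygous regions can look homozygous, although it isn't established that unzip-style output gives better variant calls. The comparison is working if haplotigs align to their expected primary contigs and reads support the differences, such as roughly half the usual depth across a heterozygous deletion when mapped to the haplotype that retains the sequence. Your calls describe only the part of the genome that the haplotigs cover.

Before accepting a phased assembly, run default placement and mincing, then compare length and heterozygous k-mers with the input, counting unplaced haplotigs separately. If little is lost, or the loss is only redundant sequence, keep the default. If unique k-mers vanish with the trimmed ends, apply the edit and confirm that they return.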